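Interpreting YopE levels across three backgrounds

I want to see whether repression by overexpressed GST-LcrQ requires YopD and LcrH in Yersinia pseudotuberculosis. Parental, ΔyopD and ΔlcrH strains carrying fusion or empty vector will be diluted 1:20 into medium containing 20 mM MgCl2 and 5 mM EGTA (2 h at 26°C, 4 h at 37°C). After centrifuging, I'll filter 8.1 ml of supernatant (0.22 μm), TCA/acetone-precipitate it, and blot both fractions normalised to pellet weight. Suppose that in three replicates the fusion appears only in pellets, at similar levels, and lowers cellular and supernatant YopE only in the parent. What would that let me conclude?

Chelating calcium at 37°C switches on Yop synthesis and type III secretion. The pellet shows the YopE retained in cells, and the filtered supernatant shows what was exported. A fall in both therefore means less YopE overall, whereas simple retention would shift it from supernatant to pellet. Comparing each strain with its own empty vector control accounts for the derepression expected in the mutants.

Lysis or carried-over cells could put cytoplasmic protein into a supernatant, but enough to matter should also bring the abundant GST-LcrQ with it. You find the fusion only in pellets, and leakage would not explain YopE falling in both fractions anyway.

You could conclude that overexpressed GST-LcrQ needs both YopD and LcrH to lower YopE levels under these conditions. The fusion is equally abundant and stays cell-associated in all three strains, so the mutants do not escape repression by making less of it or exporting it. This is a genetic requirement, consistent with LcrQ acting with or through the YopD–LcrH complex, without implying that they bind directly.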